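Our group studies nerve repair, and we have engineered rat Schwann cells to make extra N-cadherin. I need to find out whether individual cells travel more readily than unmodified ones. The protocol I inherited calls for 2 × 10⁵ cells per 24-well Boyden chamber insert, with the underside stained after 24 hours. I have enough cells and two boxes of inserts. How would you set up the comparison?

Cells that stick together can keep each other from crossing a filter, so counts from crowded inserts reflect adhesion as well as movement. Your protocol could make N-cadherin cells look slower even if they are faster. Drop to roughly 2 × 10⁴ per insert, keeping the inherited density as a parallel condition. Pilot both cultures, and fix both densities as soon as the sparse inserts are countable, with their upper surfaces still showing mostly single cells. If numbers are low, count entire membranes and add inserts. Report each density's modified-to-control ratio, using the sparse one to answer your question.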